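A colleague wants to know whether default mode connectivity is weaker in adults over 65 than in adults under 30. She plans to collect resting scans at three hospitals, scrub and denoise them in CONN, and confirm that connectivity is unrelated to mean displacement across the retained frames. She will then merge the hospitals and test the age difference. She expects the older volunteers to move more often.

Her check can pass while connectivity still depends on frames lost. If heavy scrubbing leaves biased estimates, part of her age difference could be artefact.

She should correlate denoised connections with scrubbed count and retained proportion alongside mean motion, comparing each with a permutation null. After excluding corrupted images, failed normalisations and retention below the full sample's Q1 − 3 × IQR, she should repeat all three within each hospital and in the merged data, which can fail on their own. The age test should wait until that is done.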